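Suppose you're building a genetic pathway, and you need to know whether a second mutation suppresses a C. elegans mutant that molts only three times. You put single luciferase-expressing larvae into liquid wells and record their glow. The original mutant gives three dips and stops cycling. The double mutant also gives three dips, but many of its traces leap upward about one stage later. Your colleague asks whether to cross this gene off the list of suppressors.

Keep the gene on the list until you've taken those worms out of their wells and looked at their heads. A leap where the next dip belongs can mean that the animal entered a fourth molt and couldn't shed its pharyngeal cuticle. If you count only dips, or write the leap off as a worm bursting and dying, you could discard a real suppressor.

So stop the run after the leap. Keep track of which worm made which trace, and collect some double mutants without leaps too. Under differential interference contrast, look for old cuticle held by the mouth plug, perhaps with the pharynx partly torn out. Check the vulva for extruded tissue as well. Can you just pick worms from the stock plate? No, because on agar this defect may never appear.

If shedding failed, report four molts attempted and three completed in liquid. That's partial suppression: the fourth molt is back, although defective. Remember that this reading rests on endpoint microscopy of lin-28; lin-46 animals, so your pathway needs your own anatomical evidence.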